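Can more activity leave less to see? Autophagy, the cell's recycling system, both generates and consumes the marker LC3. In cells that already recycle briskly, a stimulant can lower LC3 by hastening its destruction, and so appear inactive.

Similarly, a metabolite that carries a drug's effect may decline within cells, possibly through export, and be dropped from a list of promising increases. Either way, outflow can conceal inflow.

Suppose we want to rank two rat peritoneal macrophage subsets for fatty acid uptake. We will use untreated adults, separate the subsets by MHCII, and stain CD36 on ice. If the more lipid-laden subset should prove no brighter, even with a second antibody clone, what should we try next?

Both clones sample one pool, and any pool that empties quickly understates its traffic. Internalisation could do to surface CD36 what destruction does to LC3, making us dismiss an active subset.

In naive mice, small MHCII+CD206+ peritoneal macrophages stain lower than large residents but take up more fatty acid, and MHCII-high cells gain surface CD36 on warming, probably through trafficking. For rats this is only a suspicion. Settle the ranking with 5 µM BODIPY C16 in RPMI with 0.5 mM BSA for 20 minutes at 37 °C. Also stain cold and equally warmed aliquots for CD36. A background-subtracted warm-to-cold ratio above one in either subset would suggest that ice understates its available receptor.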